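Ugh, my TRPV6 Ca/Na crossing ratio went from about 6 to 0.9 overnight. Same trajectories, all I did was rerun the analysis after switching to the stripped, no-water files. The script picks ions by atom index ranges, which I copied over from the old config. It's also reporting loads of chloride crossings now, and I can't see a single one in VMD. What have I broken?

You've almost certainly broken the ion selections. Removing water renumbers every atom that came after it, so the old ranges now point at the wrong atoms. Your "chloride" probably includes cations, which would explain the phantom crossings, and the calcium and sodium labels are scrambled too. The trajectories should be fine.

To confirm it, print the atom names, residue names and counts for each range in the stripped system. Each should contain exactly one species.

- Replace the ranges with selections by residue name, such as CAL, SOD and CLA in CHARMM. Avoid selecting on the atom name CA alone, since that also matches alpha carbons.
- Load a topology stripped with exactly the same selection as the trajectory, and regenerate any index files.
- Check any indices that define the pore boundaries, and remember that VMD's index starts at 0 while GROMACS index files start at 1.

Then run one trajectory in both full and stripped form. With the same frames, the counts should match exactly. If they don't, check whether stripping also changed the frame stride, centring or wrapping, because ions jumping across the periodic boundary can be counted as crossings.

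Discard the 0.9, and make the script stop whenever a selection has unexpected names or counts, so this can't happen silently again.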